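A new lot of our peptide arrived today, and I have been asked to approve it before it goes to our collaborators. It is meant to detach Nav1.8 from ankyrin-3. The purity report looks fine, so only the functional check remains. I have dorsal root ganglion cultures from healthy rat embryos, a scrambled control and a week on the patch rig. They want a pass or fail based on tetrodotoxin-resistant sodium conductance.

If I patch these neurons as they are, I could reject a good lot. Losing the ankyrin interaction measurably lowers conductance in sensitized or injured neurons, but not in resting ones.

So I will pretreat with peptide or scramble for 24 hours at a nontoxic concentration, then give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. I will stagger the coverslips because the effect may fade, and leave a few unstimulated.

The evidence for this is thin and may not transfer exactly to my cultures, so I must first see stimulation raise conductance in scramble controls. Total sodium conductance should show that most clearly. Without that rise, I cannot fail the lot.

I will pass it if the confidence interval, adjusted for culture, shows a reduction against stimulated scramble. A good lot might remove a third or so, but demanding the full expected effect would reject about half of good lots. I will fail it only if a valid assay excludes a minimum effect chosen beforehand. Otherwise, I will repeat.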